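A glowing reporter carrying a long target sequence can make a good gene-silencing RNA look feeble. Sites far from the fluorescent gene tend to leave more glow, possibly because protein production continues after a distant cut.

A heat-set pea protein gel containing calcium can squash easily although its network is no weaker. Trapped bubbles, enlarged by heating, are probably responsible. In both cases, something incidental shifts the score used for ranking.

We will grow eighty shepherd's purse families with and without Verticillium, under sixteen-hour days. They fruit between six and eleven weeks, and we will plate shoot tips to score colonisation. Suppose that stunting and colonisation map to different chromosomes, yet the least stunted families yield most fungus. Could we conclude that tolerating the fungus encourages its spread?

Not yet, because the groups also differ in pace, and a background trait that feeds two measurements can correlate them without either causing the other.

| Reporter | Gel | Plants |
|---|---|---|
| Glow | Hardness | Relative height, colonisation |
| Distance | Voids | Development time |

Fast families could rank high on both, imitating a trade-off. That is only a suspicion in this species.

Traits with separate loci can still correlate through development. In Arabidopsis, slow families can be shorter relative to controls and less colonised, which probably explains a correlation near +0.3. Timing cannot be removed like bubbles, so measure days to maturity in mock-inoculated plants. Multiply its correlations with relative height and colonisation, and compare the product with your result. Then calculate the partial correlation, controlling for maturity. If it is near zero, you need no trade-off to explain the pattern.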